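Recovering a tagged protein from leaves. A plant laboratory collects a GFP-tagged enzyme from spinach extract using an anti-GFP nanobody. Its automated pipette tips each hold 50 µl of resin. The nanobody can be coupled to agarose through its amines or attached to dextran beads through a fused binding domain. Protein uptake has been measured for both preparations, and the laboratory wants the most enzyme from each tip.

When the bed cannot grow, rank resins by ligand density multiplied by targets bound per ligand. Orientation improves only the second factor. An anchoring fusion may saturate its support so sparsely that random coupling wins: a third as many ligands, each half again as effective, gives half the capacity.

Convert uptake to nmol/ml using each construct's full mass. Allow one site per nanobody, and start with efficiencies of 0.5 for amine coupling and 0.75 for anchoring. These guesses come from streptavidin and may not transfer, so overload both tips at the working contact time and compare input minus unbound enzyme.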